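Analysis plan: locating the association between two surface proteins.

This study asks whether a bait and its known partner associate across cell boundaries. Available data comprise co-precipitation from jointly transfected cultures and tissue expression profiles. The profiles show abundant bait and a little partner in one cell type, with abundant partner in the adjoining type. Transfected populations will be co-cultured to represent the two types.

The bait-bearing cell type also expresses some partner. That small supply might be necessary for capturing partner from adjoining cells, so omitting it risks a repeatable false negative.

We will therefore culture both bait-only and bait-plus-partner cells with neighbours expressing a differently tagged partner. After precipitating bait, we will blot for the neighbours' tag and normalize to bait recovery. Signal above no-bait, empty-neighbour and post-lysis mixing controls, seen only with bait-plus-partner cells, will support this dependence. Precedent is scant, so the paired mixes will decide whether it applies here.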